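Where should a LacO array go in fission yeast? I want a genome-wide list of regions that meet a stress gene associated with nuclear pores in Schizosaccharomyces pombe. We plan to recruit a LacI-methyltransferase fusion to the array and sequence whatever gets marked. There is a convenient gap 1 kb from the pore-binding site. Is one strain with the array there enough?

Best answer: Build a second strain as well. In budding yeast, an array within about 3 kb of a pore attachment picks up several-fold to over tenfold fewer distant contacts than one about 6–9 kb away. Distant means beyond 30 kb or on another chromosome. Local counts change little, so a single strain can look healthy while giving a short list.

That effect isn't established for S. pombe, so test it at your anchor. Keep the 1 kb design and put the second array about 6–9 kb from the nearest attachment, checking both directions along the DNA. Match induction and sequencing depth, include matched no-array controls, and count local and distant contacts separately. If the farther array reproducibly gives more distant contacts with similar local counts, placement matters in your cells.

In that case, use it for the broad survey. In budding yeast, many of the additional contacts are pore-associated regions that unrelated viewpoints also find, so don't present them as overlooked partners of your stress gene. Publish each list under the coordinates of the array that produced it.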